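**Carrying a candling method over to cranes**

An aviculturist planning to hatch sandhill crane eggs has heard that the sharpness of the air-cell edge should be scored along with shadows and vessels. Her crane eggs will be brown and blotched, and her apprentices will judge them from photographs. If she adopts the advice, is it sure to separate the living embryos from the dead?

It is not. The cue is established for novices reading phone photographs of crested ibis eggs, and in cranes it is a candidate of unknown accuracy. In ibis, a sharp edge strongly favors life, while an edge that is blurred after Days 7–12, when it normally forms, favors death or infertility. Even there, about one novice judgment in five or six is mistaken. Relying only on vessels and blood rings nevertheless throws away useful evidence in ibis, so the edge is worth recording in cranes.

The most important step is to establish the crane's own timetable. Gather dated photographs of eggs that went on to hatch and arrange them by incubation day. All of these embryos were alive when photographed. Wherever they often lack a sharp edge or visible vessels, that absence must not be read as death at that age. If cranes resemble ibis, the edge will be indistinct at first and then sharpen, and vessels will show for a limited period.

Next, collect consistent images. Candle each day in the dark with a heat-free light, and photograph the two ends in less than 3 minutes.

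Then give the apprentices crane reference pictures matched for age. They should describe the air-cell edge at the blunt end, any vessels, and the shadow at the opposite end. In ibis, a shadow of even darkness with a distinct margin is further evidence of life.

Finally, examine suspect eggs on later days. Look for development that has ceased, shadows that shift, and fluid that moves into the air cell as the egg is tipped.

The aviculturist should thus add the edge to her score sheet, count blurring against an egg only at ages when successful crane eggs usually look sharp, and keep each flagged egg incubating until repeat candling supports its removal.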